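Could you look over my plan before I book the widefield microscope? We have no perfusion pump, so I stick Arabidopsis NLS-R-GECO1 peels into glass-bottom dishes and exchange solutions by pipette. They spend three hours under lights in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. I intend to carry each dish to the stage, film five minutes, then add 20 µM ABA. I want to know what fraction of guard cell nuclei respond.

Filming straight from opening buffer is the customary choice, but its 20 µM CaCl₂ can set nuclear Ca²⁺ fluctuating despite the high potassium. ABA responses are irregular too, so you would count unstimulated activity as responses. I would proceed this way.

Open the stomata as planned. Just before filming, rinse thoroughly with the same recipe minus CaCl₂ and refill with it. You do not need a chelator. Take 30 baseline frames ten seconds apart, add ABA prepared in that rinse solution, and film for 45 minutes. End with five minutes of 100 mM CaCl₂ to verify that silent nuclei have working sensor.

Compute (F − F₀)/F₀, with F₀ as the baseline mean, and score rises and falls of at least 0.5, provided that this clears your noise.

This advice rests on one laboratory's experience, so first film vehicle-treated dishes in both buffers for the whole duration. If rinsed dishes fluctuate, look for leftover calcium or focus shifts from pipetting. Check that rinsed wild-type cells still respond, and rinse each dish only when its turn comes.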